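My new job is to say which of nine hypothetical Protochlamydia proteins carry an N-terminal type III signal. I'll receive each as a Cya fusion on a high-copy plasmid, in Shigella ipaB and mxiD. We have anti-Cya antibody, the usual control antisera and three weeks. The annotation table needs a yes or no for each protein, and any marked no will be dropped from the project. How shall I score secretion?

A no will be acted on here just as firmly as a yes. Convenient screens often can't bear that weight: seeing an effect shows that it exists, whereas not seeing it may reflect only the way I looked. And nobody revisits a discarded candidate, so the error lasts.

The convenient choice would be colony halos. An ipaB-only halo would give me a sound yes, but fusions can be expressed, show no halo, and still be secreted in liquid. The reason isn't known, so I can't guess which of my nine might behave that way. I could end up throwing out real substrates.

Every blank would need a liquid test anyway, and with so few constructs I'll start there. I'll spin down exponential cultures of both strains, concentrate each supernatant about 25-fold relative to its pellet, and blot both for Cya. Then I'll reprobe, requiring cAMP receptor protein to remain with the cells and IpaD to appear in the ipaB medium.

These plasmids may make a lot of protein, so a visible band isn't enough. From unsaturated supernatant and pellet intensities, S and P, I'll calculate (S/c)/(S/c + P), where c is the supernatant-to-pellet ratio of culture volumes loaded. There's no validated cutoff, so known secreted and non-secreted fusions go alongside. A clear share released only by ipaB gets a yes, while nothing beside a clear pellet band, or a mere trace beside an enormous one, gets a no; failed expression, failed controls or release from mxiD must be resolved before I enter either.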